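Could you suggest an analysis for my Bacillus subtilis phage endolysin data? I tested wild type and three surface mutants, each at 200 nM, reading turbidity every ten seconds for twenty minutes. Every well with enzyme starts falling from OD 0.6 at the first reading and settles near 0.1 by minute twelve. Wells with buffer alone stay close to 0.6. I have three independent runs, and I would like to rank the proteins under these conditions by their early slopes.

Traces like these arise because intact cells scatter light, and scattering falls as the enzyme cuts their walls and they burst. Early slopes mislead when a variant has a long lag, so that recording ends before its main decline. Such a variant can look inactive and needs a run of three hours or more.

All of your proteins, however, start clearing immediately and reach the bottom plateau with time to spare. You have already watched the slowest one finish, so twenty minutes is enough and your plan is sound.

For each well, fit a straight line to the steepest early stretch, using the same rule to choose the window throughout. Take the rate of OD loss and subtract the buffer control's rate over that interval. Divide by the corrected wild-type rate from the same run, then report the mean and spread across your three runs. Leave proteins unranked where their differences are within that variation.

State the concentration and buffer, and note that no lag was resolved. You can do all this with the data you have.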